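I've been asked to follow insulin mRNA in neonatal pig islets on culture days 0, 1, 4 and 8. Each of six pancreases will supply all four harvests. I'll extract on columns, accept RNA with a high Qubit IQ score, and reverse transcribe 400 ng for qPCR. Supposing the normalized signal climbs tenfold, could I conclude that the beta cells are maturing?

Differences between piglets won't explain it, since each contributes to every day. What bothers me is that one indirect score vouches for samples in very different conditions. If a check misses damage, and that damage fades with time, better recovery looks like biological growth.

My early harvests will carry acinar cells, whose RNase probably explains why the electrophoretic RNA integrity number (RIN) is typically only 2 to 3 on days 0 and 1. Those cells are mostly gone by day 3. My baseline could therefore read falsely low, and normalization may not rescue it, because transcripts decay unequally.

So I couldn't claim maturation. The evidence is limited, but IQ can look acceptable for islet RNA that is badly degraded and amplifies poorly. I'll presume both early harvests degraded and run everything on the Bioanalyzer before reverse transcription, looking for similar RINs of 7 or more. If the early days fail, I'll report the exclusions and begin the comparison at day 4.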